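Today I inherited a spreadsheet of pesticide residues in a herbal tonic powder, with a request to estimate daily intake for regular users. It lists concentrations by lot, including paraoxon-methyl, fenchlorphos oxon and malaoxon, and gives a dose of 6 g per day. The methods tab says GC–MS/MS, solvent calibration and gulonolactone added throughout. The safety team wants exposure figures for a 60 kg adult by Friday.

These concentrations arise from comparing peaks in extract with peaks in solvent, which assumes equal response in both. For paraoxon-methyl and fenchlorphos oxon, herbal extract can yield only about half the response, even with protectant throughout. Gulonolactone may actually contribute to that loss in matrix while benefiting other compounds. Intake in mg/kg per day is concentration × 0.006/60, so I could understate exposure by half while believing oxon results err high.

I will ask the laboratory for triplicate solvent standards, post-cleanup spikes and pre-extraction spikes at our concentrations, with and without protectant and corrected for unspiked signal. Weak post-cleanup spikes would reveal suppression. If overall recovery falls outside 70–120% or RSD exceeds 20%, I need reanalysis, perhaps by standard addition, verified with an independent spike.

For Friday, I will double those two compounds, label the intakes provisional and flag lots above roughly half their residue limit for holding. Malaoxon gets no such adjustment, nor does any already compensated result. The factor rests on a single matrix, and I have no basis for it below about 0.02 mg/kg.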